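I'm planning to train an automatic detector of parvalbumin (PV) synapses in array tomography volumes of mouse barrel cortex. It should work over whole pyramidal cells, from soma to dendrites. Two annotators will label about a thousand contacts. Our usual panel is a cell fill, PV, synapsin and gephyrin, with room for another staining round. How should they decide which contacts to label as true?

Be careful about any instruction of the form "no signal, no synapse". A yes-or-no filter modelled on familiar examples deletes atypical ones before anyone inspects them, and reviewing the accepted set won't expose the loss. The sequencing program Clair3 does this in its strict mode: it drops real bacterial mutations that, for unclear reasons, it reads as mixed. A mutation dropped from every sample never comes up for rechecking.

With your panel, the tempting filter is gephyrin. It cannot be detected at about one in ten dendritic PV synapses, and at one in five to one in three somatic ones. Your annotators would label all those as false. The detector would probably learn to undercount the soma, while scoring well against test labels that share the error.

Use the spare round for GABA-A receptor α1. Have annotators accept a contact when the PV bouton contains synapsin and faces a receptor punctum on that cell in 3D, starting with a maximum gap of 0.15 µm. Missing gephyrin should never count against it. Then identify a subset of synapses independently, preferably by electron microscopy, and measure false negatives for both annotators and detector, keeping soma and dendrites separate.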